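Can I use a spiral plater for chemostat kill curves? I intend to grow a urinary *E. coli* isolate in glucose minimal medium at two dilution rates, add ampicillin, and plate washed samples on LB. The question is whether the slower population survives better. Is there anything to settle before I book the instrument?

**Best answer:** Check recovery first. LB plates undercount one uropathogenic strain's ampicillin survivors from M9-glucose roughly 50-fold, yet match imaging when 80 g/L α-methylglucoside slows growth. That greatly inflates the additive's apparent benefit, and your dilution rates might also differ in recovery.

Split washed samples, before and after treatment, between plates and most probable number counts. Make triplicate tenfold dilutions in drug-free treatment medium, allow several hours plus about 28 doublings, and score growth against a three-tube table. Rely on liquid counts until plates come within about fivefold at both rates.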